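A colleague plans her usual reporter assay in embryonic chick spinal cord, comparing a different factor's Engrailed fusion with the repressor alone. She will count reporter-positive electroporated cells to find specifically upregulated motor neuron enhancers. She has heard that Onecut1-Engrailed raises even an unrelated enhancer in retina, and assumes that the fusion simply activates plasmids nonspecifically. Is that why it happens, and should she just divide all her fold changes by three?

The retinal effect is real. Onecut1-Engrailed raises several photoreceptor enhancers and the bipolar Chx10 enhancer about 2- to 4-fold over the repressor alone. Some reporters stay flat, Thrb enhancers fall, and enhancerless reporters remain silent.

The reason is unresolved. Her explanation is possible, but blocking Onecut1 might also give retinal differentiation a general boost. Automatic division could therefore erase true responses. Nor is the rise established for her fusion or tissue, so she should drop the factor of three.

A few more reporters cost little. She should run two or three enhancers from different unrelated cell types under both effectors, in her candidates' backbone and with countable signal. Each fold change is the fusion's mean percentage divided by the repressor's.

If all references are flat, her routine comparison stands. If they disagree, she should test important candidates by independent knockdown. If they rise together, she can first try dividing candidate fold changes by theirs, where a confidence interval wholly above 1 supports specificity given a shared background. Any candidate they match should stay off her list of specifically upregulated enhancers.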